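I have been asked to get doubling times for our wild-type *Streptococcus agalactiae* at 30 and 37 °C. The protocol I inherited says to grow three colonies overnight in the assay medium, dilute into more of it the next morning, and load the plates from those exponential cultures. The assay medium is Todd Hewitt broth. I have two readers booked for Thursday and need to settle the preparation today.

My first question is whether growing the cells in the assay medium beforehand could change what I am measuring. With this species, that is a concern in chemically defined medium, where one to three overnights can enrich cells with mutations in the fatty acid synthesis repressor gene *fabT*. A supposedly acclimatized inoculum can then be partly mutant.

Here, though, the overnight, the morning culture and the plates all use Todd Hewitt. That selection has not been seen in this broth, and it is the very medium I would choose to avoid it. My cells never meet defined medium, so I have no reason to add washes or *fabT* sequencing.

I will follow the protocol as written. Each colony gets its own overnight, which I will dilute and grow to an OD600 of about 0.4. I will start both plates near 0.05, with uninoculated broth as the blank. Once the temperatures have settled, I will fit the linear part of ln OD against time and divide ln 2 by the slope to get each doubling time.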